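A biochemist would assume that if product vanishes without a protein, its chemistry was needed. But with the truncated ligase HUWE1, a ubiquitin carrier that cannot carry anything can still promote product, for unknown reasons. Omission removes its presence as well as its activity.

A physiologist might likewise credit a muscle transgene with weakening a fly larva's responses to transmitter. Yet the Gal4 driver used to express it can do that alone, also unexplained, and wild-type controls lack both. Each comparison changes two things and credits one.

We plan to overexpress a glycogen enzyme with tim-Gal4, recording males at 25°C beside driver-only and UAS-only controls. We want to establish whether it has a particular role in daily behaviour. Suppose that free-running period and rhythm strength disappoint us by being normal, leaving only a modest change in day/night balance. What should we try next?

Here too the controls omit an entire agent, whose mere load may have consequences.

| Case | Credited feature | What comes with it |
|---|---|---|
| Ligase assay | Carrier chemistry | Carrier presence |
| Larval muscle | Transgene | Driver |
| Clock cells | Enzyme identity | Making extra protein |

Enlarging the experiment could therefore firm up a false function. The remedies differ, however: driver-only flies make no driven protein, and a dead enzyme may retain binding functions.

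The fact to learn is that unrelated proteins driven by tim-Gal4 can shift day/night activity while leaving period and rhythm strength normal. Next, therefore, cross the driver to UAS-lacZ and UAS-luciferase, matching background and copy number. Record these with the enzyme cross and all parental controls, about 32 flies each. Compare (day − night)/(day + night) by ANOVA with Tukey's test. Claim specificity only if the enzyme differs from both reporters and its parents. If the reporters reproduce the shift, report no evidence of a specific effect.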